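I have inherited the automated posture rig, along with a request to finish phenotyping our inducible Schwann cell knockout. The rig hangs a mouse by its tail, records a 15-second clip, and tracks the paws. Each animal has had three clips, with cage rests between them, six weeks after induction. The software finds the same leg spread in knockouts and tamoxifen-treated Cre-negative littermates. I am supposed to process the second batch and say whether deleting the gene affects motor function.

First I must change the recording to six unbroken minutes of suspension. Mildly affected mice can hold a normal spread through the first minute or two and only then begin to close, while most controls keep their legs apart to the end. However precise the tracking is, our clips finish before that difference would appear. I also cannot count on extra clips to replace a long one. Fatigue might drive the closure, although that is untested, and rests could let the animals recover.

Before running anyone, I need the longer duration approved. I will use the fixed mount, point the camera at the abdomen, and stay beside the rig to take down any distressed mouse.

I will set the tracking rules in advance and hide the genotypes. Every ten seconds, the software should calculate the angle formed by the left heel, tail base and right heel, discarding frames with climbing or twisting. That sampling rule has not been validated, and I will check some frames by hand.

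Each mouse gets one mean for 1–2 minutes and another for 4–5 minutes. I will compare genotypes in both windows, with the later one primary, and subtract early from late to describe closure. My sample size is the number of mice, regardless of how many frames I collect. I will keep the output in degrees because a clasp category could hide partial narrowing.

The windows rest on one model at one age, so I will also plot our angles minute by minute. The Cre-negative littermates define normal. If many of them close, I need to examine the rig and background strain.

Any narrowing will need support from rotarod and nerve conduction. If there is none, I will report normal posture over six minutes at this age, leaving neuropathy or later onset possible.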